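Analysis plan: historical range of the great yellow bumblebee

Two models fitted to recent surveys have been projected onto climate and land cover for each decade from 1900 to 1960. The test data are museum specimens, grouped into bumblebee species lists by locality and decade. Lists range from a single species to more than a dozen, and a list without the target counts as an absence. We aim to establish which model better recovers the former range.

List length will be used to test the stability of the model ranking. Simply keeping long lists may not sharpen discrimination, because they may concentrate in predicted-suitable districts whether or not they include the bee. Removing the others would then discard correct absences and missed presences, tending to lower specificity, AUC and the true skill statistic (TSS) while raising sensitivity and precision. This expectation rests on limited fossil evidence and will be checked first.

1. We will freeze thresholds using recent surveys and assign loosely dated specimens to every overlapping decade.
2. We will compare the proportions of long and short lists predicted suitable. An excess for long lists signals falling specificity among absences and rising sensitivity among presences.
3. We will score all lists, then require two, three, four and five species, reporting counts and prevalence and halting if either class becomes scarce.
4. Within each cutoff, we will rank models by sensitivity, F2 and Sørensen. Modern fit, historical TSS and AUC, and an always-present baseline will serve as checks on overprediction.

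A ranking will be called robust only if it persists across cutoffs.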